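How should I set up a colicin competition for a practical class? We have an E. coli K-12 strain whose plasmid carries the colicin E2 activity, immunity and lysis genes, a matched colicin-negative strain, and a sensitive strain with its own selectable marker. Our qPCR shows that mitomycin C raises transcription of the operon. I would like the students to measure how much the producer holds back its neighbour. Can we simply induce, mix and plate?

Best answer: The standard approach is SOS induction followed by counting, and its weakness is that extra transcription achieves nothing if the protein stays inside the cell. That is the likely trouble with syringacin M, which has no known dedicated lysis gene. There, you dry an established mixed culture to free the protein and let the survivors regrow.

Your plasmid, however, includes the lysis gene. Induction switches on release along with synthesis, so go ahead without drying.

Give the producer and the colicin-negative strain the same mitomycin C pulse, washing out the drug before lysis begins so that it does not harm the target. Mix each 1:1 with the sensitive strain, spot onto agar and incubate overnight. Prepare uninduced mixtures too, then resuspend the spots and count selectively.

Have the students calculate log10(sensitive CFU with the negative strain / sensitive CFU with the producer). A value of 1 means tenfold suppression. Uninduced mixtures may also score above zero, because a few producers switch on the operon and lyse spontaneously.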